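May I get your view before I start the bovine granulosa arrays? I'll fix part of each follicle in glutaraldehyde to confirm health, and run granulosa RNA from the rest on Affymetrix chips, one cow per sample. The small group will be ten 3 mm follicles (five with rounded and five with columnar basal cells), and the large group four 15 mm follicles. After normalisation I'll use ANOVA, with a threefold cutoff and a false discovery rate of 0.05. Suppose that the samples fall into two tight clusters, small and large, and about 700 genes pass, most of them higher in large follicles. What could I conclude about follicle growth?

The detail that catches my eye is the mix of rounded and columnar basal cells in your small group. If those types had very different expression profiles, pooling them would inflate the variance and give an average representing neither. But then I'd expect the small follicles to split or spread out, and in your scenario all ten cluster tightly. Any subtype difference must therefore be modest beside the size difference. Extra variance would also mainly cost you discoveries, and with five of each type, a subtle difference would hardly generate 700 threefold changes. I'm comfortable pooling them.

So you could conclude that granulosa cells from healthy 15 mm follicles have a substantially different expression programme from those at 3 mm, with most of the large changes being increases. That fits cells acquiring functions as the follicle matures. Each sample is a separate cow, so the replication is sound, and you'd expect roughly 35 false discoveries or fewer. Those genes describe the maturation that accompanies growth, and give you good candidates to test as its drivers.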